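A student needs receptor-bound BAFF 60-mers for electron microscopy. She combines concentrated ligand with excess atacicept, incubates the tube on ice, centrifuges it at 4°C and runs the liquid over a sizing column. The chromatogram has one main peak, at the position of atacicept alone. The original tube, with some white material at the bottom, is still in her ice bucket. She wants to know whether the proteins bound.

Where is the complex likely to be? It is in the white pellet. Cold brings nearly all of it out of solution, so loading the supernatant recovers only unbound receptor.

Does that prove irreversible crosslinking? No, because this precipitate can dissolve at room temperature into whole, receptor-coated particles. She should warm a portion before changing reagents.

What should she do if it clears? She should dissolve the rest in room-temperature buffer and repeat the separation with the column, buffer and collector at room temperature, then image the early peak without chilling it.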